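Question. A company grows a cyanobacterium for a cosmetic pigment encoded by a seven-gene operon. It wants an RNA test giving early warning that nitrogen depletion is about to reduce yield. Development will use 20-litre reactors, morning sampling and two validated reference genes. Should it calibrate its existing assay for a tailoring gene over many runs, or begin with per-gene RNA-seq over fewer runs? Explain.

Model answer. The first option selects an indicator for convenience, before establishing what it indicates. Belonging to a jointly controlled group is weak assurance, because stress can raise some transcripts of an operon, lower others and leave the rest alone. Differences in where RNA begins, ends or breaks down may be responsible, and the frequency of such behaviour is unknown.

If the tailoring transcript stays high while synthesis transcripts decline, the test will reassure operators as yield slips away, and the calibration runs will have been wasted.

The company should begin with RNA-seq, since co-transcription alone cannot justify a marker. It should follow all seven genes daily in replicated depleted and fed reactors, measuring pigment per cell in the same samples. Each gene should be examined separately for a change that reliably precedes the loss, and candidates confirmed by qPCR. A single assay can represent the operon only if it also tracks the other six.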